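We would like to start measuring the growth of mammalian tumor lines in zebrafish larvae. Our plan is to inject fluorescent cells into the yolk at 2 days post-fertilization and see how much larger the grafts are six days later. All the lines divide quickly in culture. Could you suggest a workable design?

The customary before-and-after comparison assumes steady expansion, which yolk does not guarantee. Lines that flourish elsewhere can grow, sit still or shrink there. B16 mouse melanoma at 31 °C even reverses, gaining for three days before an abrupt loss. Results also differ across labs, so begin with your own pilot.

1. Put each line into yolk and a second site, such as the perivitelline space, at one temperature.
2. Image on every day from 0 to 6. Multiply projected area by mean fluorescence, calibrate to cell number and normalize to day 0.
3. Use final/initial unless burden peaks. If it does, give peak/initial as growth and final/peak as persistence.
4. For B16 yolk grafts needed beyond day 3, prevent the loss with a tolerated dose of dexamethasone, and include vehicle controls. For a similar late fall in another line, it is the first thing to try, though rescue there is unproven.

Whenever a line grows only at the second site, run its experiment at that site.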